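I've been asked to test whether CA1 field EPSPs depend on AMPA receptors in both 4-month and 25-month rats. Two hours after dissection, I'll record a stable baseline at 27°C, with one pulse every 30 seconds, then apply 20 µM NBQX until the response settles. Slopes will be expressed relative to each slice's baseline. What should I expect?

The obvious worry is that old slices give smaller signals, but each serves as its own reference.

More interesting is that aged tissue gets tested early, on the adults' schedule, where a late-developing response could pass for a missing one. Splice-altering reagents in cultured retina get dismissed like that, when checked after days although they need weeks.

For this to happen, something I measure must still be emerging. That is true of LTD induced at 1 Hz, which needs hours after slicing, particularly in old rats. But I am inducing no plasticity. The baseline shows that transmission is already working, and NBQX directly blocks the receptors that carry it.

I expect the EPSP to be almost abolished at both ages, with the fibre volley spared. I'll keep the two-hour recovery and measure once the block is steady.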